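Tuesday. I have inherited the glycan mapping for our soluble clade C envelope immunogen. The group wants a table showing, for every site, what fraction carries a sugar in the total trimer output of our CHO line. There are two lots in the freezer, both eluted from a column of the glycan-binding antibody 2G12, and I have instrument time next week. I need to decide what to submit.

The frozen lots are tempting, but 2G12 chose those molecules by their glycans. That could raise apparent occupancy by 20 points or more, and I cannot assume distant sites escape. Agreement between lots would only repeat the selection.

I need two fresh productions of a His-tagged construct. Half of each will go over nickel and then size exclusion, and that trimer peak will supply my table, calculated as glycosylated signal over glycosylated plus unglycosylated signal. Little is known about how the effect varies between antibodies, so I will run the other halves over 2G12 and compare every site.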